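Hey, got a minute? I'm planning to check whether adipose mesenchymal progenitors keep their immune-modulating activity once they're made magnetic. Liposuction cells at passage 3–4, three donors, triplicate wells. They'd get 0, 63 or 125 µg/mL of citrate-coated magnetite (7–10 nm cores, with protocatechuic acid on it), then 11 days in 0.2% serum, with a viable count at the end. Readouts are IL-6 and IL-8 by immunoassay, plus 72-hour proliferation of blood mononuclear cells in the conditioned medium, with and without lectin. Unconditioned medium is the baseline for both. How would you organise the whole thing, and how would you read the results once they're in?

The comparison that answers your question is loaded against unloaded cells from the same donor, so I'd run all three doses side by side, matching passage, seeding density and medium volume. Wash off free particles before conditioning, then clarify and freeze the medium in aliquots and count the viable cells. Incubate the unconditioned medium alongside without cells.

For proliferation, use the same mononuclear cell preparation across doses, with a fixed proportion of conditioned medium and equal final serum in every well. The lectin wells tell you whether the medium suppresses or enhances an activated response, and the wells without lectin tell you whether it stimulates resting cells.

You might wonder whether loading could impair fat or bone differentiation, since that helps define these cells. It would matter if you were claiming they remain multipotent. But immune modulation comes from the undifferentiated cells, and you're measuring it directly. If loading damages that activity, your readouts are where it would appear, so differentiation assays wouldn't change the answer.

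Average the triplicates and treat the donors as three paired replicates, plotting each separately. Report background-subtracted IL-6 and IL-8 both as concentrations and per viable cell, and express proliferation relative to unconditioned medium with the same lectin status. Three donors can reveal a large, consistent change, though they can't exclude a subtle one.

First establish what the unloaded cells' medium does to proliferation, since that is the activity to be retained. If the effect weakens with dose while counts fall and cytokine output per cell holds, cell loss is the likely explanation. If it changes at similar counts, loading has altered what the cells secrete. If both loaded groups track their unloaded controls in counts, cytokines and proliferation, the cells have kept their secreted immune-modulating activity at up to 125 µg/mL.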